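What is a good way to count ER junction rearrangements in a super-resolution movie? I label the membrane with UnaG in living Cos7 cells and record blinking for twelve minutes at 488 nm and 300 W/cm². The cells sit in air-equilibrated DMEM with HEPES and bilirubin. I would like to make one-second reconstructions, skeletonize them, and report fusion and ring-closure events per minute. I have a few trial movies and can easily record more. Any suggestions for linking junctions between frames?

Record new movies with an oxygen scavenger before building the tracker. Prolonged light at that intensity freezes movement in unprotected cells, so your event rate could mostly reflect damage. UnaG also goes dark about five times faster in air, leaving many molecules undetected and creating gaps that resemble broken tubules.

Keeping oxygen seems sensible because the dark state comes from oxidized bilirubin. However, with scavenger and fresh bilirubin, blinking can continue beyond 15 minutes, and Cos7 cells can survive over three hours after up to 15 minutes at your intensity.

1. Make phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8. The strong buffer counters acid from the enzyme reaction.
2. At the microscope, add glucose oxidase to 560 µg/mL, catalase to 400 µg/mL and bilirubin to 0.3 µM. Use plenty of medium. You need no thiols or ultraviolet activation.
3. Confirm that photons per event exceed those in your trial movies at matched settings.
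4. Set density using the fluorescent fraction, k_on/(k_on + k_off). In reciprocal seconds, k_on ≈ 0.12 × bilirubin in µM and k_off ≈ 0.02 × intensity in W/cm², giving about 0.6% here. If spots crowd, reduce bilirubin first.
5. Use faster frames and high-density fitting for one-second reconstructions, accepting some loss of precision.
6. Link junctions by nearest-neighbour assignment with a maximum displacement, and require changes to persist across several reconstructions. Localization counts will fall to roughly half before levelling off, so subsample to equal density when comparing early and late rates.
7. Restore growth medium, then follow movement, shape and viability staining for several hours alongside unilluminated cells.

The survival evidence covers one cell line under epi-illumination and does not show that dynamics are normal. Compare coarse ER motion with dim-light movies in ordinary medium, especially since oxygen-dependent processes may change.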